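A dash of the inducer IPTG can draw protein from a T7 expression plasmid in bacteria that have no T7 polymerase to read it. The host's own polymerase may be responsible. With many plasmid copies present, the yield can exceed a scarce protein's natural level.

Fly transgenes encoding certain Wnt signals are supposed to wait for an activator, Gal4. They kill developing animals without it, probably because a trickle of such potent proteins is enough. Both systems lose their main route to activity, yet abundance or potency makes the remainder count.

**Practice problem**

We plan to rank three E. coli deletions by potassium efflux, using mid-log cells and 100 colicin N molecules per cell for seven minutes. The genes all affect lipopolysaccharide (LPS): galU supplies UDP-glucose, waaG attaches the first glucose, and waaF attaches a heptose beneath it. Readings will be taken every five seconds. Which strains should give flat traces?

Look for the change that restricts production without making it impossible, since whatever escapes may fill a modest demand.

| Part | Plasmid | Fly | Efflux |
|---|---|---|---|
| Missing item | T7 polymerase | Gal4 | GalU |
| Suspected remainder | Host transcription | Basal expression | Glucose-bearing LPS |
| Magnifier | Many copies | Potent product | A million LPS molecules per cell |

The match suggests that ΔgalU will look too sensitive, tempting you to discount the glucose. It cannot tell you by how much, and the leftover receptor remains a hypothesis.

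**What to learn:** Only the transferase deletions, ΔwaaG and ΔwaaF, give flat traces. The supply deletion ΔgalU falls just short of wild type. Growth assays can mislead either way, as their "partly sensitive" category includes both ΔgalU and ΔwaaG. Take ΔwaaF as your safest negative control, zero each trace at colicin addition, and subtract untreated drift. Accept any strain as a non-responder only when it matches untreated cells across at least three independent efflux runs.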